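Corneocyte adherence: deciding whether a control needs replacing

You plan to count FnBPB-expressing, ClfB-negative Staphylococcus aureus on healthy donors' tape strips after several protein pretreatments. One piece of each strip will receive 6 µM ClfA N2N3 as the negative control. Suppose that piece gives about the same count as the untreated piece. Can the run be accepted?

Counts like these arise when a pretreatment leaves the bacteria's attachment sites available. The protein is applied, the strip is washed, and bacteria then adhere as they would to untreated cells.

An unchanged count is ambiguous when the protein is the tested adhesin's own domain and was meant to block. FnBPB N2N3 can leave FnBPB-mediated adherence to healthy corneocytes with no measurable decrease, reportedly with clumping. That situation calls for ClfB N2N3, which shares a ligand with FnBPB and does inhibit.

Here the protein comes from ClfA and serves as the nonbinding control. At 6 µM it does not alter FnBPB-mediated adherence, and it is described as causing no clumps. Matching the untreated piece is exactly what it should do, and shows that simply adding a similar protein does not lower counts.

Make the routine checks that both pieces came from the same donor, received the same bacterial suspension and washes, and were counted blind. Then keep ClfA N2N3 as the control, accept the run and analyze the other treatments.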